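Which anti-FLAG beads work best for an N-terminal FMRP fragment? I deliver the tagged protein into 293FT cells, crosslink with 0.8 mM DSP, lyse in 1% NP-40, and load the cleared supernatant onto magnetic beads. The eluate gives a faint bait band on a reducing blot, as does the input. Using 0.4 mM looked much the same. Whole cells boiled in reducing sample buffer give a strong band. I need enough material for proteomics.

Your input is already faint although whole cells contain plenty of bait, so the loss comes before the beads. Check the pellet. FMRP belongs to large RNA-protein assemblies, which DSP probably joins into insoluble networks. Halving the dose barely helps when the soluble range, around 1–10 µM, lies roughly 100-fold below where you began.

Try 10 µM on washed cells in PBS for 30 minutes at room temperature, followed by 15 minutes in 20 mM Tris, pH 7.5. In parallel, run 0, 0.5, 1, 5, 25, 50 and 100 µM at the same density and volume. Probe reducing blots of both fractions, loaded by equal cell equivalents, for FLAG and endogenous FMRP. Divide pellet signal by supernatant signal, and keep the highest dose before either ratio clearly exceeds its no-DSP baseline.

These numbers have a narrow basis and may shift with your construct. Before booking proteomics, confirm bait enrichment, check for crosslinked species on a non-reducing gel, and see whether DSP actually improves partner recovery.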